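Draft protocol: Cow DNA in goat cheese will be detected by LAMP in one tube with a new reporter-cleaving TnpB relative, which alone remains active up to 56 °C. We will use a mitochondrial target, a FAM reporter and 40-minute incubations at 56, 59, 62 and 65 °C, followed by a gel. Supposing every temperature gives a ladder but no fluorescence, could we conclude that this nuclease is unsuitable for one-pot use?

Comments: Two reactions occupy this tube, but the temperatures were chosen for only the first. Wherever the second stage turns a little product into a lot of signal, keeping that stage healthy can matter more than feeding it generously. Each activated nuclease cuts many reporters, yet your scan begins at its limit, so you could discard a usable enzyme.

SfaTnpB with Bst 3.0 works best around 46–48 °C, below both LAMP's usual range and the 55 °C it tolerates alone. Heat damage or excess amplicon may explain its failure higher up. Your enzyme may behave similarly, so check before rejecting it.

1. Scan the complete mix from 56 down to 42 °C in two-degree steps, with about 1,000 copies and no-template controls.
2. Score fluorescence above the controls, even where no ladder appears.
3. Test cleavage using fixed, heat-inactivated amplicon with and without primers and polymerase, and dilute whichever inhibits.
4. Repeat the cooler temperatures with diluted template, keeping the one that consistently detects the fewest copies while controls stay negative.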